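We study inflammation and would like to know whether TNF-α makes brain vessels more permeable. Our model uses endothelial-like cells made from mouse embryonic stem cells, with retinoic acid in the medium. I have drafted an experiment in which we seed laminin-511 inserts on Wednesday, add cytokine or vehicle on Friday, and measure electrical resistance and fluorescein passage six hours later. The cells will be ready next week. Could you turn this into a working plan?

Treating at 48 hours, as with human iPSC models, is the natural first choice, but your mouse monolayers will still be leaky then, which could hide cytokine damage. Give them about a week. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, which should roughly double resistance over laminin-511. Feed daily, maintaining 10 µM retinoic acid, and track (resistance − blank) × area. Add TNF-α and vehicle once readings flatten, around days 5–10. This timing comes from one cell line, so confirm the plateau in yours before treating.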